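Skimming, I'd have counted mice with one working copy of Ift88 as normal. But their muscle stem cells can already have fewer cilia and repair muscle less well, so putting them among the controls makes the full knockout look less damaging.

My other reading concerned Chlamydia-infected cells. Replacing their medium to add a drug partly lowers their histone methylation, possibly by replenishing enzyme cofactors, so even the solvent control has less signal left to lose. Both baselines have already shifted towards the expected result.

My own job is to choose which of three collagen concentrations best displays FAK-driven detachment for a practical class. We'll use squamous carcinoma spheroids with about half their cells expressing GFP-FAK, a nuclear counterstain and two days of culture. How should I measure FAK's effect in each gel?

A mixed sample offers a free reference group, but one within reach of the treatment may respond and cancel the signal. Non-green cells would be my one-copy mice or refed wells, except that they can overshoot. Largely qualitative imaging puts most escapers among them, whether through neighbours' influence or transgene loss. I might reject the best gel.

Since scoring against non-green cells can turn promotion into apparent inhibition, each gel gets its own separate GFP-only spheroids, matched for size and transfection rate. I'll subtract their detached fractions from the corresponding FAK values for all, green and non-green cells, and choose the gel by the all-cell difference.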